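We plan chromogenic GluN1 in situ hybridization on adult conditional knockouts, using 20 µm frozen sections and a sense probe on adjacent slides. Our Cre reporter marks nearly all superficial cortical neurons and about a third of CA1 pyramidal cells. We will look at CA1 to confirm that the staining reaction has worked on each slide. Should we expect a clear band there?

Best answer. People will warn you about nonspecific colour, but your sense probe covers that.

You are also reading a signal that can remain strong after much of its source has gone, which misleads anyone who infers that the source is whole. Where Cre is active, CA1 can look almost normal with perhaps half its neurons lacking NMDA currents, probably because the rest mask them.

Your sections may well contain such hidden cells. But the error requires a claim about how much receptor survives, and you are asking only whether the reagents worked. A band from two thirds of the neurons answers that as well as a band from all of them.

So yes, expect a clear band. Develop as usual, accept slides with CA1 staining above the sense control, and repeat any that come out blank.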